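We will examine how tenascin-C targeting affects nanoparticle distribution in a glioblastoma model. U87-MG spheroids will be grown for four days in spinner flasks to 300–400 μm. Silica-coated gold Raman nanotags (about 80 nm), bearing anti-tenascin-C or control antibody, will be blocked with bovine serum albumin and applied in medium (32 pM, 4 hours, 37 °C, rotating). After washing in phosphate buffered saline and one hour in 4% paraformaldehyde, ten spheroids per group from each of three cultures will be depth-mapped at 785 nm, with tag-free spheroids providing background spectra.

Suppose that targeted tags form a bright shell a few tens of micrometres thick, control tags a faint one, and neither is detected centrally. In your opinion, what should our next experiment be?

The control antibody, background spectra and three independent cultures make this a sound comparison. The result would indicate that targeting increases retention near the surface without producing detectable delivery to the core.

Could the dark centre simply reflect light lost in an intact spheroid? At the equator of a 350 μm spheroid, a point 30 μm inside the edge already lies beneath about 100 μm of cells, compared with 175 μm for the centre. At 785 nm, that extra path might reduce the signal roughly a few-fold. This could conceal traces of tag, but is unlikely to turn uniform loading into a thin, bright shell. Shallow penetration is also expected for 80 nm particles after only four hours, so optical loss need not drive the next experiment.

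The more useful question is why the tags stop. They may be too large to move readily between cells, or tenascin-C may capture them before they travel far. These explanations call for different remedies, namely smaller particles or weaker binding. The control shell points towards restricted transport, but does not settle the matter, because unbound control tags could have entered and then been washed out.

If capture is limiting, reducing binding should give a dimmer but broader shell. If physical access is limiting, it should reduce brightness with little change in width, whereas smaller particles should travel further. Comparing radial profiles normalised to their own peaks will help separate depth from brightness, which falls with smaller gold cores.

I would therefore next compare penetration depth at 4 and 24 hours for the present tags, tags with a lower anti-tenascin-C density and the smallest tags you can reliably detect, each at the same particle concentration and with a matched antibody control.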